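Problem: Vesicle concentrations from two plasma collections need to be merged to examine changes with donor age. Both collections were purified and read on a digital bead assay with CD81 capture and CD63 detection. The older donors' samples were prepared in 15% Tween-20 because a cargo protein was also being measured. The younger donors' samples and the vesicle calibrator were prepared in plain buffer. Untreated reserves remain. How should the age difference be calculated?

Remeasure before comparing ages. The assay counts anything bearing both markers, and concentrated Tween-20 probably breaks one vesicle into several such objects. Readings can rise nearly threefold, enough to create an apparent increase with age or conceal a decline.

1. Rerun the reserves and the vesicle calibrator under one treatment, with matching blanks. Plain buffer is simplest.
2. For a negative control, sonicate a detergent-free aliquot from each collection for about 20 minutes while keeping it cool. Neither Tween-20 nor a brief burst is dependable for this purpose.
3. At equal inputs, calculate (sonicated − blank)/(untreated − blank) from average enzymes per bead. Expect a value near zero. On an unfamiliar sonicator, try 0, 5, 10, 20 and 30 minutes and adopt the earliest time on the plateau near background.
4. Calculate the age difference from the new, identically treated samples.

Do not rescue the old values by dividing by a fixed factor. The size of the gain rests on little evidence and may vary between preparations, which you can check with paired aliquots.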